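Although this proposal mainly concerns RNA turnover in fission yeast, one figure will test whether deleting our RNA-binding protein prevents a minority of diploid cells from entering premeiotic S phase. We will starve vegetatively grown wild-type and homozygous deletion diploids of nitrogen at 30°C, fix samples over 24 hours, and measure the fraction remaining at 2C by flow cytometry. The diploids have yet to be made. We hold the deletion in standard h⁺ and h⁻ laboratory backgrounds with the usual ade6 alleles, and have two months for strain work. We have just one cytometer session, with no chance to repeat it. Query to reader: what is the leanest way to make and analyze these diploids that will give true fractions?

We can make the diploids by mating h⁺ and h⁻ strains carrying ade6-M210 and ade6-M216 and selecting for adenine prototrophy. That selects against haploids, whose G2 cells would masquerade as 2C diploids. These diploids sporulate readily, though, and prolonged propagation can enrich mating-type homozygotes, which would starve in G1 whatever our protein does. Adenine selection thus establishes diploidy, but not that each cell still has both mating types. Would fresh isolates be enough? Even a new colony represents many divisions, and standard strains can still alter mat1 during them. Bulk PCR would find both alleles in a mixed culture. Since our phenotype is itself a minority at 2C, a small background that varies between cultures could create or conceal it.

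We cannot calculate that background. Limited experimental evidence from ordinary diploids indicates that even carefully handled cultures contain cells expressing one mating type, and cells that mate. The share is poorly quantified, and switching is the likely cause. Mating-type reporters would reveal such cells under the microscope. With one cytometer session and two months for crosses, prevention is the better use of our time.

We will cross the deletion into nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, each mat1 allele linked to a different antibiotic marker, and select fresh mutant and wild-type diploids on both drugs. We will follow the 2C fraction among single cells over time. Because released spores could distort late fractions, we will count them microscopically in the same samples.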